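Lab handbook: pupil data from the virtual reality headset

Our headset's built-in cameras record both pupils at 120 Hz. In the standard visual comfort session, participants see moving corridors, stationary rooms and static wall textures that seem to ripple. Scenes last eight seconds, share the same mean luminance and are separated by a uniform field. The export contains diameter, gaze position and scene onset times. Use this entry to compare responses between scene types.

1. Subtract the pre-scene baseline and average all eight seconds for every scene type. Categories can diverge within half a second, so trimming the opening as light reflex discards real differences.
2. Locate that divergence in pilot recordings. The expected 350-500 ms has limited support, and bright headset onsets may prolong the shared constriction.
3. Fit diameter = a + b × time there, typically at 400-650 ms, and compare b within wearers. Negative slopes catch constrictions that later recovery conceals.
4. Report prespecified 0-2 and 2-8 second means alongside full traces, because long averages dilute brief dips. State whether excluding the first second matters.
5. Inspect absolute diameter at plateaus, since pupils near 8 mm can barely widen.
6. Give each rippling texture a stable-looking partner of similar luminance, colour, shapes, contrast and spatial frequency, because physical features also drive pupils.
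7. Gather motion ratings afterwards and compare wearers who disagree about the same texture, confirming similar gaze stability. This holds the image constant. Reserve the word "perceptual" for effects that survive these checks.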